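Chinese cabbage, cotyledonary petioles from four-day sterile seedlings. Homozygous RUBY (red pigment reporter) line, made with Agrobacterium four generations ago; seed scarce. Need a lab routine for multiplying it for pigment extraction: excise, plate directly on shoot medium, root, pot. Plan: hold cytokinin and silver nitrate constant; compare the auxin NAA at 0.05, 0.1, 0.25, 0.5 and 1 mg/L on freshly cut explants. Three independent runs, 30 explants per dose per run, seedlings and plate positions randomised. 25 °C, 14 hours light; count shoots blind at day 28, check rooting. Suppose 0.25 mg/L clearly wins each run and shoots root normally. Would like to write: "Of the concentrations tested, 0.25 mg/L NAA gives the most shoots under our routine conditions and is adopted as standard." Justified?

The claim is a narrow one, so the main question is whether the trial matches the routine it is meant to support. It uses the same line and freshly cut petioles plated directly on shoot medium, as the routine will. An optimum found this way might not carry over to a transformation protocol, where co-cultivation and selection alter the tissue, but Agrobacterium was used four generations ago and neither step is planned here.

RUBY diverts tyrosine into pigment and could affect regeneration. However, every dose is tested on the same homozygous line, so any such effect is part of the system being optimised. Red tissue might make tiny buds harder to distinguish from callus, particularly where higher NAA produces more callus, but shoots developed enough to excise and root are recognisable by their form. Blind counting guards against expectation, and normal rooting answers the concern that the winning dose merely yields unusable shoots.

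Seedling vigour and plate position are randomised. Explants sharing a plate are not fully independent, but a clear win in each of three separate runs is not plausibly the work of one lucky plate. The best dose could shift with different cytokinin or silver nitrate levels, or lie between the values tested, yet the wording already confines itself to these concentrations and conditions. The winner also has tested doses on both sides. Nor does the sentence claim anything about pigment yield, so further comparisons would spend scarce seed without affecting its truth.

If the results come out as supposed, the statement is justified as written. The trial should go ahead as planned, with 0.25 mg/L NAA adopted on that outcome.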